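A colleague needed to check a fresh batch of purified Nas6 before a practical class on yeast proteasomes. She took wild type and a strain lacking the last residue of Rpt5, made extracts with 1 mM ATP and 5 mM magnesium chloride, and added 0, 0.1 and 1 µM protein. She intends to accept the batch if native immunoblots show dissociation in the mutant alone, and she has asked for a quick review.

Her design is sound. A one-residue deletion causes trouble when a lack of response is taken to mean that a tail is dispensable. That happens with Rpt2, whose contribution shows up only once its whole three-residue HbYX motif is removed. Her mutation is in Rpt5, where losing the final residue already makes proteasomes sensitive to Nas6, so there is no reason to build another strain. She should run the blots as planned and accept the batch if the mutant loses doubly capped particles and gains free regulatory particle while wild type holds steady.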